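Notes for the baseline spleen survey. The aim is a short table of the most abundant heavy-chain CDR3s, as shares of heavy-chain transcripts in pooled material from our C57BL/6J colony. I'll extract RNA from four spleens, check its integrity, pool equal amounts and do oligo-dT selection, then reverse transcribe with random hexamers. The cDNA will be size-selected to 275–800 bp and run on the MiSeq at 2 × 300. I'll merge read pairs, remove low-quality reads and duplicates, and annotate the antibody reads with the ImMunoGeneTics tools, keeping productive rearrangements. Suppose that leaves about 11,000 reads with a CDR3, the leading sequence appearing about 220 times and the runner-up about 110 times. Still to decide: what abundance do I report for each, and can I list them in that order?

Random hexamers prime at many positions along each transcript, so only some heavy-chain fragments span the CDR3. The chance of doing so is broadly similar across rearrangements, and there are no V-specific primers to favour one family. CDR3-containing reads are therefore a reasonable sample of the heavy-chain transcripts in the pool. Plasma cells contribute far more RNA per cell than resting B cells do, which is properly part of a transcript share.

Duplicate removal is the step that could distort the top of the table, because independent molecules from an abundant clone might be mistaken for PCR copies. That would matter if the clone ran short of distinct fragments. Here, duplicates are whole merged reads that match, and both ends vary. With well over a hundred possible positions at each end, there are roughly tens of thousands of ways to span a CDR3. Even allowing for uneven priming, a couple of hundred molecules will seldom coincide. Any small loss would fall more heavily on the leader and narrow the gap, so it cannot have created the order.

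The shares are 220/11,000 = 2.0% and 110/11,000 = 1.0%. Counting error is about the square root of each count, or 15 and 10 reads, giving approximate 95% intervals of 1.7–2.3% and 0.8–1.2%. The difference of 110 reads has a standard error of about 18, so it is around six standard errors from zero.

I will list them in that order, at about 2.0% and 1.0%, with raw counts and intervals alongside. The caption will read: "Share of productive, CDR3-containing heavy-chain reads after duplicate removal, in RNA pooled equally from four C57BL/6J spleens; intervals reflect read sampling."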